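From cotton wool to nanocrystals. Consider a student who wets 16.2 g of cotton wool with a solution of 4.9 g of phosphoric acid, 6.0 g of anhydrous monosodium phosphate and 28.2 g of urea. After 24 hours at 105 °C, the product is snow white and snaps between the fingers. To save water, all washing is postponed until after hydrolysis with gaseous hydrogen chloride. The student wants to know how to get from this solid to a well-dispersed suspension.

Success depends chiefly on finishing the cure. Although pure cellulose withstands hydrogen chloride at room temperature, this solid would blacken almost on contact, beyond recovery. Remaining urea or its decomposition products are the likely cause, though the mechanism is unknown.

Below its melting point, urea breaks down slowly. At 105 °C, expect a linear loss of mass for about a day and a half, followed by most of another day in which labile products decompose. Appearance reveals neither stage, so the student should continue ventilated heating and periodically calculate

R = current mass / initial dry solids.

The cure is complete when R nearly levels off, slightly above 1 − (urea mass / initial dry solids). Here that limit is 1 − 28.2/55.3, or 0.49. About 72 hours should be allowed. A hotter oven is quicker but degrades more cellulose.

The solid is then blended and conditioned to about 6% moisture. Provided a trial portion does not blacken, it receives four hours of HCl at about 1.1 bar. Purging, neutralization in water to pH 6.5, washing below 50 µS/cm and microfluidization give the suspension.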